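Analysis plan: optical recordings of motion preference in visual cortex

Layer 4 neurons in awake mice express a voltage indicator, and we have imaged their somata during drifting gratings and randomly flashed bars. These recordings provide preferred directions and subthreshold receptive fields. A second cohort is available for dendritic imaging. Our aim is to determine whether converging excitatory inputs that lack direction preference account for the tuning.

The second cohort will supply the primary outcome: space-time receptive fields of single synapses. Somatic voltage mixes overlapping inputs, whether read optically or by electrode. Its map can reveal staggered timing yet miss differences in size, orientation or surround that could be almost equally effective.

After establishing each neuron's preference, we will image glutamate at isolated spines during independent light and dark bars, scaled to cortical fields and shown at several angles. Moving stimuli will identify inputs that are already directional, which we will analyze separately.

Onset-aligned averages will yield each input's kinetics, width at half maximum, elongation and flanking surround. Each measure will be regressed on receptive field position along the preferred axis, with neurons nested within mice. We will add the fitted inputs, predict reserved motion trials at several speeds, and measure the tuning lost when each property is set to its mean.

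This rationale comes from feedforward models. We will check whether imaging noise permits these measurements by comparing halves of each recording. The design cannot rule out inhibition.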